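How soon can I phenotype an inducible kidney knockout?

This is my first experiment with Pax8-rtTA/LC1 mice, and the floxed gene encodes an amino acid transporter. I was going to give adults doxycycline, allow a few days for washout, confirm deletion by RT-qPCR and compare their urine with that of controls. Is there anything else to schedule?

Allow time for the existing protein to disappear, which makes about five weeks from the first dose a sensible default. Recombination only stops new production. With a stable transporter in long-lived tubule cells, you might lose just a third of the cortical protein in a fortnight and wrongly conclude that the gene hardly matters.

Put everyone, including control littermates, on 2 mg/mL doxycycline with 2% sucrose for days 0–10 and again for days 28–30. Use days 32–34 for metabolic cage training and days 35–36 for urine.

Confirm the knockout by membrane immunoblot in those very animals, dissecting cortex away from medulla. Cortex does most of the reabsorbing and can be slower to lose the protein. Its normalized signal should be down to roughly 10% of control, which RT-qPCR cannot tell you.

Also start a 40% casein arm beside an isocaloric 18% arm by day 28, matching age at induction. Normal feeding may barely strain the remaining transport capacity.

The evidence for this timetable is thin, and a short-lived protein could be ready earlier. Pilot blots at weeks two, four and five will tell you.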